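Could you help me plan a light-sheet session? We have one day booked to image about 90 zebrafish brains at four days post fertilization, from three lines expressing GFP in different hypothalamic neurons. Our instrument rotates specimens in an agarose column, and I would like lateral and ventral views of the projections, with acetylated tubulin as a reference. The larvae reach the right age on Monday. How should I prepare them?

Isolate the brains first, because rotating a whole larva still leaves the eyes and jaw in front of the views you want. Dissecting 90 after paraformaldehyde would cost a working day, whereas larvae fixed in trichloroacetic acid (TCA) fall apart after brief digestion.

On Monday, anesthetize them and fix overnight at 4°C in 2% TCA in PBST (phosphate-buffered saline, or PBS, plus 1% Triton X-100). Rinse repeatedly, then rock in 1 mg/mL collagenase in PBS for 10–20 minutes. At the first disintegration, or at 20 minutes, wash several times in PBST. Swirl each line gently in its own dish and pick out the brains.

Block, then stain with anti-GFP and anti-acetylated tubulin at 1:1,000, followed by washes and secondaries at 1:500, each overnight at 4°C. Do not rely on native GFP. Orient by fluorescence, since bright-field landmarks will be indistinct, and validate any other antibody against paraformaldehyde controls.

Yields are not established, so take a few spares through digestion and agarose mounting before your booking, checking that the hypothalamus stays attached and the tracts are unbroken.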